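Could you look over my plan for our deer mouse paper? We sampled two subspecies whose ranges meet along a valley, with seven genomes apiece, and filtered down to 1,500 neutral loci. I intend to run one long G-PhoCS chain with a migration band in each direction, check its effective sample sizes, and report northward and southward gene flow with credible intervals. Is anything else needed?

Budget for a minimum of three chains, each with its own seed. Effective sample size describes only the region a chain explored. When migrants exceed roughly one per generation, well-behaved chains can contradict each other about both strength and direction, probably because the mice are approaching panmixia.

1. Obtain Nm for each chain and direction as M × θ / 4, where M is the scaled migration rate and θ belongs to the receiving subspecies.
2. If the chains match and both directions are below about 1, report them as you intended.
3. If either is above, trust neither number. Your default conclusion becomes substantial gene flow with no inference of exact magnitude or direction. Print each chain's estimates, keep discordant chains separate, and check for very low FST.
4. Claim asymmetry only when it repeats across chains and passes a simulation check. Mimic your population sizes, divergence and sampling under one-way and balanced migration at Nm of 0.01, 0.1, 1, 2 and 10. Replicate fits should recover true direction without inventing imbalance.

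The cutoff comes from limited testing, so let those simulations refine it.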